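When several users share a fixed supply, adding more of one makes another look feeble.

In rapid test strips that use one antibody both to label a target and to catch it, extra labelling antibody can fade the line. It reaches the target first, and probably fills the sites needed for capture.

Cells exporting a compound through the transporter OCT1 can slow down when a second cargo is supplied outside. The newcomer possibly builds up inside and occupies the exit. In both cases, a weak reading may reflect a crowd.

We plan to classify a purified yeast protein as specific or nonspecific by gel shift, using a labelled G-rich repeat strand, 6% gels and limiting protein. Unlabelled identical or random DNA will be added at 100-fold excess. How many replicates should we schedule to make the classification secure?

Here too, rivals share something scarce, and numbers can outweigh affinity. The protein corresponds to the capture sites or transporter, and random DNA to the added rival. With saturating probe, even a tenfold weaker competitor leaves only about 9% of the band. Every replicate could agree on a false "nonspecific".

A protein that loses its shift this way can still be strongly selective, and may prefer the strand you never labelled, which reducing the competitor would not reveal. Spend the replicates on direct affinity measurements for each strand, the duplex and scrambled controls of matched length and composition. Start with 50 to 800 nM protein by surface plasmon resonance, and compare apparent dissociation constants.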